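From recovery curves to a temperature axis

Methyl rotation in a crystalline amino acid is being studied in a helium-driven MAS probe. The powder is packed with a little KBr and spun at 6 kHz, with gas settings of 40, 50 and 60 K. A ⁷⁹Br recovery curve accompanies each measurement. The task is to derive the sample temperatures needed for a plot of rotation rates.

Lattice vibrations modulate the electric field gradient at bromine and so relax the nucleus. Warming strengthens the vibrations and shortens T1, as described, in seconds and kelvin, by the empirical relation

T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.

A fractional error ε in T1 therefore produces a temperature error of ε/S, where S = |d ln T1/dT|.

Around 300 K, S is only about 0.005 per kelvin, and spinning can heat the sample beyond the relation's 20–296 K range. Offsets and spans can then go badly wrong. Because this is not seen everywhere, room-temperature users should test their probes against the bromine shift and methanol.

Here the settings are 40–60 K. Differentiating gives S of about 0.085 per kelvin at 40 K and 0.05 at 60 K, so ε = 0.02 costs less than half a kelvin. T1 is thus the appropriate thermometer, with no added standard needed. Fit each curve to M(t) = A − B exp(−t/T1), confirm that it reaches its plateau, and solve the relation numerically for T.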